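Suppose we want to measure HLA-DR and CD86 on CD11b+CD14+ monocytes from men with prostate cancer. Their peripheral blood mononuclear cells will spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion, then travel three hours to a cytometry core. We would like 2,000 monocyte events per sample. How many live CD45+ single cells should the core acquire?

Acquiring N cells yields, on average, E = N × p events, where p is the fraction inside the gate.

It is tempting to set p equal to f, the cultured unlabeled fraction, whenever viability looks normal. Yet under these conditions one emulsion, and possibly others, lowers the measured CD11b+CD14+ fraction of human mononuclear cells roughly tenfold while viability holds steady. We therefore need a factor r that viability cannot supply:

p = r × f, so N = E / (r × f).

Provisionally, r is 0.05 to 0.12, and we choose the low end to avoid falling short. If f were 0.08, N would be 2,000 / 0.004 = 500,000, compared with 25,000 without the correction.

Raising N only improves precision. The gated cells may still misrepresent monocyte CD86, and r does not reveal how many monocytes remain. That requires a bead count of live CD45+ monocytes, identified by CD64 and HLA-DR regardless of CD14.

We will therefore send an identically handled unlabeled culture for each patient, bead-count the first pair, and request 2,000 / (0.05 × f) cells until we have measured r ourselves.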